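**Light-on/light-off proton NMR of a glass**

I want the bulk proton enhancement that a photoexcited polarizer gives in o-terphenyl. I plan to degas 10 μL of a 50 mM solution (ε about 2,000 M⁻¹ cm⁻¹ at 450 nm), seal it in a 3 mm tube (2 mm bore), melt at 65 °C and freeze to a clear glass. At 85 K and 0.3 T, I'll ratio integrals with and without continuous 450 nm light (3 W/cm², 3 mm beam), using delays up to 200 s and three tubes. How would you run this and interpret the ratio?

Let's first work out where the light goes. With ε of 2,000 M⁻¹ cm⁻¹ and 0.05 M polarizer, we have an absorbance of 100 per centimetre, or 20 across the bore. Ninety percent of the light is absorbed in the first 100 μm. To illuminate the whole sample we would want an absorbance below about one, so we are far off. Only roughly 5% of the volume is well lit, while the coil detects all of it.

Could anything rescue the interior? Proton spin diffusion, at roughly 10⁻¹⁵ m²/s, carries polarization less than a micrometre in 200 s. Ground-state depletion could let light through, but we excite each surface molecule only about 50 times per second, so it would take excited states lasting tens of milliseconds or more to matter. We shouldn't count on that.

We also have heating. The beam carries about 0.2 W, and much of it lands in that thin skin. This can alter relaxation and photochemistry exactly where polarization is made, although 85 K regulation will appear normal.

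As planned, then, we will measure a small polarized shell plus a large, essentially dark interior. If 5% of the sample had an enhancement of −100, our ratio would be about −4. A local enhancement of −20 would nearly cancel the signal. All three tubes could agree, and the ratio would describe only this geometry, greatly understating what an illuminated glass can do.

We should dilute to about 1 mM, giving an absorbance of 0.4 across the bore, or use a film a few tens of micrometres thick if 50 mM matters. Then we saturate, record light and dark buildup curves with identical phasing, and take the signed ratio of fitted plateaus. A short concentration and power series will show the best balance between penetration, polarizer density and heating.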